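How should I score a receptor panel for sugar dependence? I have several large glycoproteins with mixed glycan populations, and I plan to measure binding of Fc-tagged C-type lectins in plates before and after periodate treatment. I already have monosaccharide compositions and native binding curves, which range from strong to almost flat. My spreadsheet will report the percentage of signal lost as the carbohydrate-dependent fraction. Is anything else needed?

Drop that percentage, because it assumes oxidation eliminates every ligand. Residues without vicinal diols, such as 3-substituted galactose, resist periodate and may become easier to reach as their neighbors are damaged. An entirely sugar-dependent interaction could then score below zero.

Instead, sort the protein and receptor pairs beforehand. Where binding is strong and relies on terminal sugars, predict a decrease. Where it is weak although the appropriate sugar is present, allow for an increase. Macrophage galactose lectin on a galactose-rich hemocyanin is a pair where you should expect one, even as mannose receptor binding declines. A protein lacking suitable residues may stay negative throughout.

Then compare native, mock-treated and PNGase F-treated samples with a range of oxidant doses. The enzyme is also incomplete, and it can leave unchanged a signal that periodate raises.

Evidence for the exposure mechanism is thin, so check each increase. It should be restricted to particular pairs, persist after aldehydes are reduced, and be inhibited by EDTA and competing sugar. Report direction and dose for every pair.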